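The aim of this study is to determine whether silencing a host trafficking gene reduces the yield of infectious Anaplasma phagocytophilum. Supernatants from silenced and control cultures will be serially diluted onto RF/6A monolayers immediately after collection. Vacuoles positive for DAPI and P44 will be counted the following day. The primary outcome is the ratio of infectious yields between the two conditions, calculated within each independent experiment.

Titration wells will receive 105 µM chloramphenicol from 16 h until fixation at 24 h. Otherwise, exocytosis from about 18 h would remove primary vacuoles and seed secondary ones, lowering counts severalfold. Source cultures will remain untreated because the drug suppresses the release being measured. Ratios will use titers calculated as vacuoles per well × fold dilution ÷ inoculum volume. Unblocked titrations will be repeated and never rescaled. Because this schedule derives from one strain, we will inspect parallel wells for empty vacuoles and single-bacterium clusters, which suggest a failed block.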